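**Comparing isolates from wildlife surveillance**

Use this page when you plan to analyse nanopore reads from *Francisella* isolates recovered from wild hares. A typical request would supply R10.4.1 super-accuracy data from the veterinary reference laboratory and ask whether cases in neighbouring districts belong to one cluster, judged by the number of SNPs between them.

1. Validate mapping and assembly calls against Illumina first. Mapping at about 100× is our usual default, but in *Francisella* both Clair3 and PACU can produce roughly 100 false calls per strain and split clusters. Their agreement is therefore insufficient.
2. Run Snippy on Medaka-polished Flye assemblies. This can match Illumina better in this genus, although a Snippy-based Illumina benchmark may flatter it.
3. Check absent sites before calling them reference. In *Klebsiella pneumoniae* ST323, `--haploid_precise` silently removes real SNPs that Clair3 deems heterozygous, and other taxa cannot be presumed safe. On a few alignments, compare PACU with Clair3 run with and without the option.
4. Inspect PACU-passed sites deemed heterozygous, because either caller could be wrong. Require normal depth, unique mapping and dominance on both strands.
5. If true SNPs are lost, try recounting both callers' pooled sites in all isolates, because Clair3 may miss every carrier. Mark unresolved bases N.
6. Review borderline clusters in the assemblies, since no approach is best in every organism. Report the grouping from the workflow that your validation supports.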